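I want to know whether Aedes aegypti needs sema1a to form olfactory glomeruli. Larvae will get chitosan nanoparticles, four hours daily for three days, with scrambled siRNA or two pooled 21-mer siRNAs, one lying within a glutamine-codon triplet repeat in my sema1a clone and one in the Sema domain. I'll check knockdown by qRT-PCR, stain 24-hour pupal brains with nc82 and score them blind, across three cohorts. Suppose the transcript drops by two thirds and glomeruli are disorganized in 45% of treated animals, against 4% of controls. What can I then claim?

A rise from 4% to 45% would be convincing evidence that the pool disturbs glomerular development, and the scrambled control accounts for chitosan and feeding. The difficulty lies in identifying which silenced gene is responsible.

Any siRNA can weakly repress partly matching transcripts. For a unique sequence in the Sema domain, this is a modest risk, although it should be checked against other semaphorins. The repeat siRNA is a much larger problem. Glutamine-codon runs occur in many insect genes, particularly transcription factors and other developmental regulators, so a 21-mer lying within one will probably match numerous transcripts perfectly or nearly so. These could be silenced as efficiently as sema1a, and reducing even one needed for neural development could produce the whole phenotype.

The planned checks cannot detect this. Scrambling destroys the repeat match, qRT-PCR shows only that sema1a is among the transcripts reduced, and every cohort receives the same unintended silencing. Pooling also hides which siRNA causes the defect.

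The supportable claim is therefore that this pool lowers sema1a by two thirds and disrupts glomeruli. A requirement for sema1a remains plausible but unproven. The repeat siRNA should be replaced with one against a unique region, checked against the Aedes transcriptome, and the replacement and the Sema-domain siRNA should be fed separately. If each lowers the transcript and produces the same defect, the requirement can reasonably be claimed.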